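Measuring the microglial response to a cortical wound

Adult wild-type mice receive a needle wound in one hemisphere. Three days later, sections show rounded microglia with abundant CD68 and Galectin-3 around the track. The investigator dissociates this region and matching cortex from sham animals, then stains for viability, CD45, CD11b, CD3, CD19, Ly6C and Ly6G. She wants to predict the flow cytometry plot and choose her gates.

Reactive microglia can stay CD45-low and split into CD11b-high and CD11b-low populations when they have lost Arp2/3 during development. These animals are wild type and were injured as adults, so that cause is absent and the conventional expectation applies. Predict that CD11b will stay high or increase and that CD45 will probably rise. Gate live, single CD11b-positive, CD45-positive cells, exclude the four lineage markers, and let the microglial gate extend into intermediate CD45. Compare intensities with shams, remembering that recruited macrophages can overlap reactive microglia near a wound.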